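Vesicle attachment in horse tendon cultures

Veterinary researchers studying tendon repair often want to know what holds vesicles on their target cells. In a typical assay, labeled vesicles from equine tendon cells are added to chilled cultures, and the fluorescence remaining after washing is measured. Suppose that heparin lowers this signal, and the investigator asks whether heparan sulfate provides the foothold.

Native heparan sulfate can obstruct vesicles that heparin blocks, so competition cannot settle the question. Digest cells and vesicles separately with heparinases I and III, verify removal, and compare each with its mock. In fibroblast systems, either treatment can lift binding roughly 2- to 2.5-fold. Adjust the camera on digested material, allowing linear readings from one tenth to five times control, or such gains may be clipped. A rise indicates a barrier, and a fall supports a foothold. Results differ among laboratories, so establish the direction in tendon cultures directly.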